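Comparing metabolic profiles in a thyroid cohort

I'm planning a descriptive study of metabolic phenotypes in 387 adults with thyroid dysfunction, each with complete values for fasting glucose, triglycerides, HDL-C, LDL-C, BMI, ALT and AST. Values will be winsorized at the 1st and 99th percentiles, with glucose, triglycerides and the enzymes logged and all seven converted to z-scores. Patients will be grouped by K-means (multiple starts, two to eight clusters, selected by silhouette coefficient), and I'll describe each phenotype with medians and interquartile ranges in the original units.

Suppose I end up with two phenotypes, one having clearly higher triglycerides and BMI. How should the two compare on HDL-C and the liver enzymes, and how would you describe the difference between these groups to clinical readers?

High triglycerides and BMI usually accompany insulin resistance. Triglyceride-rich lipoproteins exchange lipid with HDL and speed its clearance, lowering HDL-C. The same state favours liver fat, which tends to raise ALT more than AST.

K-means will divide even a smooth continuum, so could the contrast be a product of the algorithm? That would matter if you were claiming distinct disease subtypes, but your aim is to summarise this cohort. Another method might move the boundary and reassign intermediate patients, yet the associations among triglycerides, BMI, HDL-C and ALT come from the patients, and your medians will accurately describe the groups you defined.

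Expect the group with higher triglycerides and BMI to have lower HDL-C, higher ALT and a smaller rise in AST, with enzyme medians possibly still within reference limits. For clinical readers, describe it as a "metabolically adverse, metabolic syndrome-like profile" and the other as a "comparatively favourable metabolic profile", giving each group's size, medians and interquartile ranges.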